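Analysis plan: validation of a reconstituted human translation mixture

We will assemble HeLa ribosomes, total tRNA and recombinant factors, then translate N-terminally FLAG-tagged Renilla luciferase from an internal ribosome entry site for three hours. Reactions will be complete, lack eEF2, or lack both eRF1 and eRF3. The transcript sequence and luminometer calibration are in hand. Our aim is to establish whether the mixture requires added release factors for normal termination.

The primary outcome will be product size. Activity may barely fall without release factors, apparently because ribosomes eventually read through the stop codon and the extended enzyme still works.

We will count codons from the stop to the next in-frame stop and to the transcript end, multiply by 0.11 kDa, and select a gel that resolves those extensions. Each reaction will be divided between luminometry and an anti-FLAG blot, with and without RNase A. The eEF2 omission will define true loss of synthesis.

We will score whole lanes and conclude dependence if release factor omission produces longer bands that survive RNase, even if some normally sized product remains. Shifts that disappear will be classed as peptidyl-tRNA, using a neutral-pH gel and a known stalling control. A second protein will provide confirmation.

Activity will be secondary and plotted linearly. Carryover will be assessed by blotting cell-derived components for both factors against standards reaching one fiftieth of the working dose.

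Because findings vary between laboratories, a pilot will check whether our mixture behaves this way.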